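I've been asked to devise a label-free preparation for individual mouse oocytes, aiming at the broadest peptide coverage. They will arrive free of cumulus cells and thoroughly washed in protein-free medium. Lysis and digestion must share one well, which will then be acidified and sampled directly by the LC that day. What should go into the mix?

Albumin from the medium would be the usual fear, but the washes deal with that.

Having no clean-up tempts me to omit every protective reagent. Yet unprotected reactive groups can end up in assorted states that an analysis never looks for. Here I could lose cysteine peptides, probably to disulfides and oxidation, and underrepresent cysteine-rich proteins such as those of the zona pellucida.

In cultured human cells, reduction without alkylation can recover such peptides, because the closing acidification preserves free thiols. Reports from other labs are mixed, and for oocytes it's only a suspicion.

I'll start with fresh 1 mM dithiothreitol in 100 mM TEAB, pH 8.5, with 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. After two hours at 50 °C, I'll acidify to about pH 2, chill, inject, and search with cysteine unmodified. Matched oocytes without reductant will tell me whether it adds cysteine peptides without lowering total identifications.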